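An immunologist would reasonably expect more bacterial material in the colon wall to mean a leakier gut. Yet healthy African green monkeys match some chronically infected macaques while keeping an intact lining, possibly because their immune cells hold the material locally. A reading misleads when the subjects differ in something else that raises it.

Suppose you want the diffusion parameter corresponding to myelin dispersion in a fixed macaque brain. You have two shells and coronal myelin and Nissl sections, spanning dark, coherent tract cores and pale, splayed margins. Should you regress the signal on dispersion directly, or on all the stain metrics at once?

Cores and margins, like the two species, differ in more than the property under test. Sparse myelin adds to anisotropy loss as retention may add to staining. Because density varies continuously, it calls for a covariate where the monkeys need separate baselines.

Choose the joint fit. With dispersion alone, declining density slightly shifts the spherical mean, the main feature distinguishing fewer axons from splayed ones. Expect that to yield a confident misattribution to extra-axonal space replacing axons.

1. Measure density and dispersion in both stains.
2. Fit each shell's mean and anisotropy on all four centred metrics, plus an intercept.
3. Score candidates using the adjusted slopes.
4. Before accepting orientation dispersion, confirm that neither mean moves appreciably.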